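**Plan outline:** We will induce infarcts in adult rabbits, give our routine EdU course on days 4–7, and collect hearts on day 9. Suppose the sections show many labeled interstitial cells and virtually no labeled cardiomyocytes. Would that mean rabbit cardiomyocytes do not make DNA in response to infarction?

**Review:** No, it would show only that little synthesis was detectable on those days. In young adult male FVB/NJ mice with permanent ligation, an already small response peaks around days 12–15, and first-week EdU catches roughly a tenth as much or less. Rabbits may differ, but you risk the same miss.

Before calling the response absent, add a group dosed identically on days 12–15 and collected on day 17. Use at least three injured animals per window, score blind, and adopt the later window if it labels far more cardiomyocytes.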